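A fluorescence ratio near 0.5 can come from actively photosynthesising algae, or from stored ones with no detectable electron transport. It measures potential efficiency without demanding sustained work. Any check easier than the eventual task can pass material that will fail in use.

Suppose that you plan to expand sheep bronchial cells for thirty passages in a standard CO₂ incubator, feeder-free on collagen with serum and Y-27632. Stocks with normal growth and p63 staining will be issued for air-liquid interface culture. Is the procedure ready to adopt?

Growth and p63, like the algal ratio, leave the hard task untested, so they may overstate how many stocks can differentiate. Pig airway cells expanded this way pass both checks, yet almost always detach at the interface, even in low oxygen. Expansion at 2% O₂ can prevent this, for unknown reasons. In sheep that is only a suspicion, so test it first.

1. Split each fresh isolate between 2% and ambient O₂, both with 10 µM Y-27632, and bank periodically.
2. At passage 30, seed inserts at 200,000 cells/cm².
3. Differentiate both sets at ambient oxygen, keeping the inhibitor.
4. Track attachment and resistance for at least three weeks, then stain for cilia and mucins.
5. If the low-oxygen stocks perform better, adopt the pig schedule of 2% O₂ for expansion and ambient O₂ with inhibitor for differentiation.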